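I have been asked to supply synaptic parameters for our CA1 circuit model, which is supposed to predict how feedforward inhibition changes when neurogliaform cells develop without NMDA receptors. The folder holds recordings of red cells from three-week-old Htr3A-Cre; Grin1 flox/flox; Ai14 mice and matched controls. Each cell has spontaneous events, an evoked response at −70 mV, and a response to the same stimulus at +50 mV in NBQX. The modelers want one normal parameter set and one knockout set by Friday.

Before averaging anything, I need to divide each cell's NMDA peak by its AMPA peak and see which cells actually lost function. With this driver, I expect roughly a quarter at zero, another quarter reduced, and half above 1. An average over red cells could hand the modelers about half the real change, and every simulation would inherit that error.

I will draw the cutoff at the lowest control ratio and plot each parameter against the ratio. The receptor-free set should come from cells with no detectable NMDA current, with partial cells listed separately. I must inspect the absolute currents too, since AMPA responses can double and pull the ratio down.

Cells above the cutoff give me a comparison inside the mutant tissue. If they have also shifted from wild type, the model may need a network change.

I cannot assume that three weeks was long enough, because escape is about as common then as at one week. Nor can I borrow the near-total loss that Nkx2.1-Cre gives. My expected fractions rest on little evidence, so our own histogram will decide.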